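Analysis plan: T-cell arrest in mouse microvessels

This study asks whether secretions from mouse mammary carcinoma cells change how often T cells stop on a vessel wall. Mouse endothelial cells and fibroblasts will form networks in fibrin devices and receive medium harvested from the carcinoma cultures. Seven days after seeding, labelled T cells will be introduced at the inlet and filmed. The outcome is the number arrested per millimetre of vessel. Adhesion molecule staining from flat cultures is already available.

Dose selection will precede any T-cell counts and will depend on perfusion in the devices. The starting dose will be one-third conditioned medium, introduced at 48 hours. We will not select the dose with the strongest staining in flat culture. Fractions of a half and above can strengthen tumour-associated markers while deforming networks so badly that flow fails, and low counts could then simply mean that T cells never arrived.

By default, every device will lose supplemental VEGF and FGF at 24 hours, as this is the schedule that supports the starting dose. Because unconditioned networks can also open in complete medium, a pilot will cross withdrawal or retention with presence or absence of conditioning.

Support for one-third is qualitative and limited to a colorectal line, so it may not transfer to these mouse cells. We will therefore also try one-quarter and one-sixth, with matched cell-free medium controls. We will adopt a combination that produces tortuous, widened vessels through which 70 kDa dextran consistently travels on day seven.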